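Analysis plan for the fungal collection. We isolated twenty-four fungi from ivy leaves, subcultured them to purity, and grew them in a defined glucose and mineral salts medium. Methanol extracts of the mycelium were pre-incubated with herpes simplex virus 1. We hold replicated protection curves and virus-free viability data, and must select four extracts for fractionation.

Rank the extracts directly by reproducible, dose-dependent protection at non-toxic doses, favoring the lowest effective dose. Alcoholic extracts of the ivy itself would need more care, because traces of the chlorophyll product pheophorbide A can explain all their protection. We would then quantify it and favor extracts exceeding the pure pigment's predicted effect. Reports of that effect vary between labs, so anyone screening leaves should test it locally. These fungi make no chlorophyll, however, and their medium supplies none. The four best performers will advance without a pigment correction.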